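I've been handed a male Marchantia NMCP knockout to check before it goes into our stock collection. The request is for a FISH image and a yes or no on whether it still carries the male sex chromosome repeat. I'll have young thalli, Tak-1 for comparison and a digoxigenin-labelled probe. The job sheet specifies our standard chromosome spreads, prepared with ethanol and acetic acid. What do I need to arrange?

This mutant and this probe make me pause. In thallus nuclei fixed with routine formaldehyde, the repeat is invisible in the knockout although Tak-1 labels normally. If I were comparing interphase position or compaction, I would fix both in 0.1% formaldehyde.

But I only have to establish presence, and I'll be using spreads fixed in ethanol and acetic acid. Those work for this repeat in this mutant, so the job sheet is right.

1. I'll collect actively growing thallus tips from the knockout and Tak-1 on the same day. Young tissue gives me the best chance of finding dividing cells.
2. I'll make fresh 3:1 ethanol and acetic acid and fix both samples at 4°C for 30 minutes.
3. I'll rinse the tips, soften the walls with our usual enzyme mixture and spread the material on slides. Before spending probe, I'll pick slides with well-separated chromosomes and little overlying cytoplasm.
4. I'll denature and hybridize both genotypes in one run with the same probe mixture. Tak-1 will tell me whether the reagents are working, and an extra slide without probe will show background.
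5. After washing, I'll detect the digoxigenin with antibodies, counterstain with DAPI and image all the slides at the same settings.
6. I'll look for a clear signal on chromosomal material in several knockout spreads, so that I don't mistake a fluorescent speck for the locus. If Tak-1 is blank, I'll repeat the run before interpreting the knockout.
7. If the knockout labels, I'll enter the repeat as retained and file its image beside the control. I'll limit the entry to presence, since spreads won't tell me where the locus sits in an interphase nucleus.

That covers everything the stock collection has asked for. I'll book the microscope and make the standard spreads as specified.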